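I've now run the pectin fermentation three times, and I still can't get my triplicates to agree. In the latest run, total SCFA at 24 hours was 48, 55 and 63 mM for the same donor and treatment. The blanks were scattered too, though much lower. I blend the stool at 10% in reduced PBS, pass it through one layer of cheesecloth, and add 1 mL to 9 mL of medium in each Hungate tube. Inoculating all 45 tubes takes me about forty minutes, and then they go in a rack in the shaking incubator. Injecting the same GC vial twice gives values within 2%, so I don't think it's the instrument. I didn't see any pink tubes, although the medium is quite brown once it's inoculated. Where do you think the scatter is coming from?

My best bet is uneven inoculum. One layer of cheesecloth passes plenty of solids, which settle over forty minutes, so tubes get different amounts of both bacteria and fermentable material. That would scatter the blanks too. Use four layers, keep the slurry gently stirring under anaerobic gas, and dispense with a wide-bore tip or needle. Inoculate one complete replicate set at a time in random order, ideally finishing within fifteen minutes.

Next is oxygen, since brown medium can hide pink resazurin. The slurry may be picking up air as it waits, or some stoppers may leak. Use fresh butyl stoppers and flushed syringes, and carry a few uninoculated tubes through the same handling so you can see any colour.

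Third is sample preparation, because reinjecting one vial only checks the GC. Chill all tubes together, mix before sampling, and add an internal standard such as 2-ethylbutyric acid before acidifying and spinning. Pectin clumping could add to the spread, though it can't explain the blanks, so dispense it from a fully dissolved stock. Upright Hungate tubes also mix poorly, so lay them nearly flat in the shaker.

Before another full run, plot your existing values against inoculation order, if you can reconstruct it. A trend suggests settling or slurry deterioration, while isolated low tubes suggest leaks. Then compare six pectin tubes inoculated your usual way, spread over forty minutes, with six filled quickly from the same slurry, finely strained and stirred. At 24 hours, prepare three separate GC samples from one tube. If those disagree, fix the preparation. If only the stirred set is tight, it was inoculum handling, and if both scatter, look at seals and pectin dosing. Aim for a CV below 10%, against your current 14%.

If scatter persists, inoculate one stirred bulk batch per treatment in an anaerobic cabinet and split it into tubes, or move to 50 mL cultures, which average out particles better.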